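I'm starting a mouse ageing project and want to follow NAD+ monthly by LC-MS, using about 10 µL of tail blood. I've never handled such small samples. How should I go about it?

Ten microlitres is plenty, provided you measure it accurately and quench it immediately, because NAD+ degrades quickly once cells lyse.

- Warm the mouse briefly, nick a lateral tail vein and fill a 10 µL EDTA capillary without milking.
- Expel into 190 µL of cold 40:40:20 acetonitrile, methanol and water containing 0.1 M formic acid and labelled NAD+. Vortex, neutralise with ammonium bicarbonate after a few minutes on ice, spin and freeze two aliquots at -80 °C.
- Inject 2 µL onto an amide HILIC column, monitoring m/z 664 to 136. Expect tens of micromolar in blood.

Practise until replicates agree within 10 to 15%, bleed at a consistent hour, and include pooled QCs to track storage and batch drift. Check haematocrit periodically, since anaemia in old mice can mimic NAD+ decline.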